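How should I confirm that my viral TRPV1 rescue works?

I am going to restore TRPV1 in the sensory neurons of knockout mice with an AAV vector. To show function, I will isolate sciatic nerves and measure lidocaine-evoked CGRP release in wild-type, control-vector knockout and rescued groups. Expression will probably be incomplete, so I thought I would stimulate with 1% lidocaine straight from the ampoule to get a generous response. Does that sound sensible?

**Best answer**

Use 10 mM lidocaine, made with 2.89 mg/mL of the hydrochloride monohydrate in synthetic interstitial fluid at pH 7.4. At that strength, TRPV1 knockouts give roughly a tenth of normal release, leaving plenty of room to see a rescue.

Your ampoule exceeds 30 mM. At 30 mM, lidocaine releases CGRP without needing TRPV1 or TRPA1, so uncorrected knockouts already look normal and a failed vector could seem successful. Wild-type release also shrinks. My own hunch is that this is a separate effect of so much drug.

Stimulate each nerve once for five minutes at 32°C, and subtract the preceding baseline. Check first that strong wild-type release nearly vanishes in a few TRPA1/TRPV1 double-knockout nerves, if you can get them, and recalibrate if it persists. As your rescue may be incomplete, also include a known partial inhibition of wild-type nerves to show that you can resolve intermediate responses.

Then judge the vector by how far it raises release above the control-vector knockouts at 10 mM.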